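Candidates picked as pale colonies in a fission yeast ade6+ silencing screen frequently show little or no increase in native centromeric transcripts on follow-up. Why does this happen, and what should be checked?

Most often, the reporter is simply more sensitive than the native repeats. Silencing of an inserted ade6+ depends on heterochromatin spreading over it, and a modest rise in expression can change colony colour a lot. The dg and dh repeats nucleate their own heterochromatin, and their transcripts are cleared by both RNAi and the exosome, so a weak or spreading-specific mutant can leave them nearly unchanged.

The next possibility is that the colour has nothing to do with reporter silencing. Mutation or ectopic silencing of genes earlier in the adenine pathway prevents the red pigment's precursor from forming, while slow growth, respiratory defects and impaired vacuolar or glutathione function can all reduce pigmentation. Other pale colonies are unstable epigenetic variants that resilence before you harvest RNA. A few have rearranged the reporter or restored the native ade6 allele.

Picking the whitest colonies can also work against you. With otr1R::ade6+, a clr4 deletion is nearly white if the native allele is ade6-M210, but tends to stay pink with ade6-DN/N, where whiter colonies can be transcription, chaperone or pigment mutants. Shades vary between labs, so check a clr4 deletion with your allele and pick colonies matching it if you want core heterochromatin or RNAi mutants.

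Start by restreaking on low adenine (about 7.5 mg/l) and on medium without adenine, beside the parent and that clr4 deletion. Compare well-separated colonies of similar size, since crowding alters colour. True derepression should improve growth without adenine, whereas upstream pathway mutants are white but cannot grow. Sectoring or a return to red suggests an unstable state.

For the survivors, measure ade6, dg and dh by RT-qPCR in three log-phase cultures, with no-RT controls because the repeats are multicopy and contaminating DNA masks differences. The ade6-DN/N background lets you distinguish reporter RNA from the native copy. The clr4 deletion should give a large increase in repeat RNA, and if it doesn't, fix the assay first. Unchanged ade6 RNA points to a pigment effect, while raised ade6 alone calls for H3K9me2 and Swi6 ChIP over both reporter and repeats. Loss confined to the reporter suggests defective spreading.

Finally, cross candidates to a fresh, different reporter such as imr1R::ura4+, and score growth without uracil and on FOA. Those that derepress both reporters are worth keeping even with normal dg and dh levels.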